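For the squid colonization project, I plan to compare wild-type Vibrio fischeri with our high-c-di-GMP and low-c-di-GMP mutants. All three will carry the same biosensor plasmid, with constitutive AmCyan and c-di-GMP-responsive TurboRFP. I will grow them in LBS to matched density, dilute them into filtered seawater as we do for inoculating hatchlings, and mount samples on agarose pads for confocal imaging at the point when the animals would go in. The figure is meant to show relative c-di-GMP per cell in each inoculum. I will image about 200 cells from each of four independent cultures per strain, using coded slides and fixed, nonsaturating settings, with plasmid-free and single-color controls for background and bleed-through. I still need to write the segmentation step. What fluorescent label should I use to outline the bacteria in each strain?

Your outline needs to find cells equally well whatever their c-di-GMP level. That excludes TurboRFP, alone or merged with another channel, because you would preferentially lose dim cells and probably overestimate the low mutant. AmCyan is already there, fills the cytoplasm and marks the same space from which you will measure red fluorescence.

I would not expect the usual objections to it to matter much here. There is no squid tissue to contribute autofluorescence, your controls cover background and bleed-through, and a short stay in seawater should not remove a stable protein. Cells without the plasmid will be missed, but they have no sensor reading to contribute anyway. The high mutant may clump through extra cellulose production, yet a DNA stain would outline nucleoids, and a red membrane dye would intrude on your reporter. Neither is an attractive trade.

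The transfer to seawater matters more in other ways. Agarose pads are normally loaded from fairly dense cultures, whereas a hatchling inoculum often contains only a few thousand cells per milliliter. If yours is in that range, a two-microliter spot will hold about ten cells, and no label will get you to 200.

The sensor is also easiest to interpret in growing cells, where new protein is made and old protein is diluted by division. In filtered seawater both processes slow sharply. The messenger could change within minutes while the red-to-cyan ratio still reflects growth in LBS. I would therefore expect your figure to show the differences the strains bring into the inoculum, with little sensitivity to changes after dilution.

Use the constitutive AmCyan to segment all three strains, and calculate the corrected TurboRFP-to-AmCyan ratio within each mask. I am confident you need no additional label. If your inoculum is as dilute as I suspect, gently concentrate a large volume just before mounting, treating every strain alike. In the legend, describe the ratio as a reporter of recent c-di-GMP levels, largely established before the cells entered seawater.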